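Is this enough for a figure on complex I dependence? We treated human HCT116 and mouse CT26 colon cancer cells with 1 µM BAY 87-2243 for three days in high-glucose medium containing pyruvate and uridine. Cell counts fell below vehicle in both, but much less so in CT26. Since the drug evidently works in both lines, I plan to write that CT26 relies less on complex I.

The concentration that shuts down complex I in one line can leave it largely working in another. BAY 87-2243 may need around twentyfold more in mouse cells, while EVP 4593 tends to shift much less. Partial inhibition can already slow growth, so your CT26 cells may simply be underdosed. Few lines support the species pattern, so measure both of yours.

Run an oxygen consumption titration, reaching at least 20 µM for CT26. Record baseline, then add drug, oligomycin, separately titrated FCCP, and rotenone plus antimycin A. Subtract the last reading from each FCCP reading and divide treated by vehicle. For each line, use the lowest concentration that brings this ratio near zero. Check solubility, since 20 µM at 0.1% DMSO takes a 20 mM stock.

If a reviewer calls that dose excessive, answer with isogenic NDUFS3 knockouts grown for 72 hours in your supplemented medium, with and without drug. They lack working complex I, so any drug-induced slowing is off-target. Compare dependence once both doses block fully and spare their knockouts.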